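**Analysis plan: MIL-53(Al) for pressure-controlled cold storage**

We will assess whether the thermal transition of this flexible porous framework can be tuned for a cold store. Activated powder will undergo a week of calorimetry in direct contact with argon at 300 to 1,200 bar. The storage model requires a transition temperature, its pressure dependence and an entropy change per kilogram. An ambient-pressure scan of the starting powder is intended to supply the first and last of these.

Those inputs must describe the same material. Kilobar nitrogen calorimetry leaves ZIF-4(Zn) with a transition roughly 50 K higher and about a tenth of its entropy change per gram. My own view is that gas remaining in the pores accounts for the shift, and I think our system could respond comparably.

We will therefore bracket the full protocol with wide ambient scans and room-temperature diffraction. If the peak moves or shrinks, or reflections appear, we will follow the ambient transition through increasing exposures and pair the pressure data with the post-exposure scan. We will fit dT/dp to pressurized points only, checking slope and heat with isothermal sweeps.

Diffraction will supply the active fraction f, equal to one minus the mass fractions of any inactive new phase and of framework that does not transform on cooling. We will report ΔS per total mass and ΔS/f, the latter as a lower bound if inactive material goes uncounted.

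The starting scan will enter the storage model only if the recovered powder matches and the ambient point follows the pressurized trend.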